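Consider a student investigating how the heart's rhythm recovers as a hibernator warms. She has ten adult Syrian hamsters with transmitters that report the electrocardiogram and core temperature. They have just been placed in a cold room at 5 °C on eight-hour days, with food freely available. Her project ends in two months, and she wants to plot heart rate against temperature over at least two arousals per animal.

Her curves require arousals, and freely fed hamsters take about three months to start hibernating. Food shortage cuts this to roughly one. With welfare approval, daily checks and rescue limits, she should allow three full weeks of cold, aiming for weights of 115–135 g, as both appear important for sustained cycling. She should then remove hoards and provide 10 g of food, then 5 g, then 3 g daily, with water throughout. Torpor should follow about ten days into restriction. Because this schedule comes from one laboratory, she should confirm it in her temperature traces.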